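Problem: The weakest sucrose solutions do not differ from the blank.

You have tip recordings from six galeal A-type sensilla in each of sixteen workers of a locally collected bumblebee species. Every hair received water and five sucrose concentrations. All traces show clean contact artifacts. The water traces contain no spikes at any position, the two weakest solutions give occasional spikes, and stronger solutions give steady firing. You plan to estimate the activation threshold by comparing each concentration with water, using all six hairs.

Go ahead with all six hairs. Weak solutions that cannot be distinguished from water are expected when a series spans the threshold.

Pooling becomes a problem when some hairs fire to water itself, as hairs 4–6 from the tip do on the Bombus terrestris galea. Those spikes cannot be sorted from the sugar neuron's, and dissolved sugars can suppress them, so subtracting the blank removes too much. That is the reason for using only hairs 1–3 in that species. Your water contacts, however, were sound and silent at every position. There is no water response to suppress, and dropping hairs would only cost precision.

Count the main neuron's spikes between 0.1 and 1.1 seconds after contact. Compare concentrations with water while accounting for repeated measurements within bees. Because an all-zero blank can destabilize a count model, a paired permutation test on each bee's mean counts is a reasonable choice. Correct for multiple comparisons, then give the lowest concentration that significantly exceeds water and the next lower one tested.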